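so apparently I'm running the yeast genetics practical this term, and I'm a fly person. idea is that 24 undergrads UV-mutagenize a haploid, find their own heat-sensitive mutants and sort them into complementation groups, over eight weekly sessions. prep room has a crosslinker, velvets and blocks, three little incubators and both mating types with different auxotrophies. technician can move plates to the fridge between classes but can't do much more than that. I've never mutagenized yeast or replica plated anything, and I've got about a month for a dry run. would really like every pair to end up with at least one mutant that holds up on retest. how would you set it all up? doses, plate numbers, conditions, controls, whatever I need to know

Aim for 2,000 survivors per pair, on ten YPD plates. That should give a few solid mutants each, but confirm the yield in your dry run, and keep those mutants as spares. Give half the class each mating type, first checking that both grow at 37°C and only their diploid grows on minimal medium.

To calibrate, spread 200 and 2,000 cells per plate and try 0, 25, 50, 100 and 150 J/m² (100 J/m² is 10,000 µJ/cm²), lids off and lamps prewarmed. Choose about 20 to 30% survival, plate for 200 survivors, and incubate in darkness to prevent photorepair.

Irradiate in week one, including unirradiated controls, replica plate to 25 and 37°C in week two, pick in three and retest in four. Cross-streak opposite mating types in five, select diploids on minimal in six (supplementing shared auxotrophies), test at 37°C in seven and score in eight. Have plates refrigerated after three or four days at 25°C, or two at 37°C. Run two incubators at 25°C, and check you have room for 120 plates per temperature.

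Press velvets lightly, print the hot plate first and mark orientation. Include wild type and a known ts strain, and cross each mutant to wild type to check recessiveness.

Most mutants will hit different genes, so add known ts strains in both mating types to guarantee some noncomplementation.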